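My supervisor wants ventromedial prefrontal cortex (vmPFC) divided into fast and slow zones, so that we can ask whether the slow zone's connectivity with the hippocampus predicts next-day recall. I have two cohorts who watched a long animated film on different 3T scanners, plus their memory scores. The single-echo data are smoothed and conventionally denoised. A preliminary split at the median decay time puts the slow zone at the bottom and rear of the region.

That slow zone sits right above the sphenoid sinus, where signal is usually poor. Noise there can be slow enough to lengthen autocorrelation, and signal quality may account for around half the variation among voxels. Our seed could amount to a dropout mask, and its link to recall could reflect who moved or breathed differently. I need to rebuild it before touching the scores.

1. I will map temporal signal-to-noise ratio (tSNR), the voxel's mean over its standard deviation in time, recovering the mean from the files saved before denoising.
2. I will estimate autocorrelation at lags up to about 100 seconds, adding more if the curves have not leveled off. Zone summaries will be voxel medians.
3. I will model each curve as a·exp(−bt) + c, which falls to 0.1 at t = ln[a/(0.1 − c)]/b. Voxels with c ≥ 0.1 have no crossing and get flagged. I will also vary the threshold.
4. I will plot these times against tSNR and remove the fitted relationship, cohort by cohort. The effect has not appeared consistently across labs, so I need to see whether we have it.
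5. I will correlate the cohorts' residual maps. This decides the project. If they agree, I will draw the zones from the residuals. If they do not, I will tell my supervisor that we have no dependable split.
6. I will check that the slow zone outlasts primary visual cortex in the same people, including after matching on tSNR. Boundaries will rest on rank, since seconds transfer poorly between datasets. Switching to multivoxel pattern persistence would not solve that.
7. I will see whether the zones hold under other smoothing and filter settings, knowing that aggressive filtering also costs real slow activity.

Only then will I relate connectivity to recall, stating that even a replicated boundary might come from an anatomical artifact.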